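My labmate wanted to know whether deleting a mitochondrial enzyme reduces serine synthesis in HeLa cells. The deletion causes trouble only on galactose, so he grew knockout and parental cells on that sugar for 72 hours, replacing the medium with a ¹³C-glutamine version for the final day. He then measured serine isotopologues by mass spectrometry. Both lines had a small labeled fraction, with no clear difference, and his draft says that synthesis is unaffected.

Calling synthesis unaffected could dismiss a real block. Glutamine barely labels the precursor, 3-phosphoglycerate (3-PG), so healthy and impaired cells can both give serine signals near background.

He should repeat the 72 hours in unlabeled galactose, with seeding adjusted for equal final cell numbers, then pipette concentrated [U-¹³C₆]glucose into the undisturbed medium. A pilot will identify the smallest dose that labels 3-PG well. He should quench triplicate wells after 10 minutes and others after 30. That is long enough to label the precursor, yet short enough for a galactose-induced block to remain visible.

He needs ion chromatography–MS for 3-PG and phosphoserine, and HILIC–MS for serine. Each fraction is M+3 divided by summed M+0 to M+3, after natural-abundance correction. Strong, matched 3-PG labeling with weaker product labeling in the knockout would place a block downstream of 3-PG.

This compares the handling of new glucose without measuring absolute flux on galactose. The approach is not widely tested and could miss a quickly reversed defect, so he should also measure all three pools in unpulsed wells.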